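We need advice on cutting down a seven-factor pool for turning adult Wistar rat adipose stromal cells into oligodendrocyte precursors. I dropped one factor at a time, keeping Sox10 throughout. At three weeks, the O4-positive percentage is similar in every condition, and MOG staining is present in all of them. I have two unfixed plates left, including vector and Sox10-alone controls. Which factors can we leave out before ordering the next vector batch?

Don't drop anything yet. Every pool contains Sox10, which is enough to give proliferating O4-positive cells, so losing an essential partner may barely change your count. MOG cannot settle it, because unconverted stromal cells have some, along with MBP, O1 and CNPase.

1. Carry the plates to weeks four and six, with transgenes on, in serum-free EGF, bFGF and PDGF-AA medium. Converted cells are only beginning to appear now.
2. Fix in 4% paraformaldehyde for ten minutes, then label nuclei and myelin-associated glycoprotein (MAG). The starting cells lack MAG, and here it arrives well before myelination.
3. Take the cutoff from vector wells and image whole wells to catch rare colonies.
4. Divide MAG-positive cells with compact bodies and branches by intact nuclei, and multiply by 100.
5. Retain factors whose omission pulls this figure toward Sox10 alone. Compare colony numbers and Sox10-positive fractions too, as growth contributes.

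The supporting evidence is limited to one laboratory, so check that MAG is scarce in both controls. Then retest the reduced pool, including Schwann markers and axon ensheathment.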